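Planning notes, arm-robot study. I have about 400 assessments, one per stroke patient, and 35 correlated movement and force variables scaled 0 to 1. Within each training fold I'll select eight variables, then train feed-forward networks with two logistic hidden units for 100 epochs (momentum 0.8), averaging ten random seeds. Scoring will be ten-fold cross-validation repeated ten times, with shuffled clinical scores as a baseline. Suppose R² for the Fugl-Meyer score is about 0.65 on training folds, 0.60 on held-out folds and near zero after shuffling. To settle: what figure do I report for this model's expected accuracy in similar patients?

Report the held-out R² of about 0.60, averaged over the ten repeats. The training figure of 0.65 can go alongside it, labelled as fit to the training data.

The held-out figure is the right one because it mimics use in a new patient. Each person contributes one assessment, so nobody appears on both sides of a split. The eight variables are chosen within each training fold, so the test scores have no say in their selection. Shuffling gives an R² near zero, as it should if the procedure cannot manufacture accuracy from unrelated scores.

Could the figure be an accident of choosing two hidden units and 100 epochs? Eight inputs, two hidden units and one output make 21 weights and biases, fitted to about 360 patients per fold. That is roughly 17 patients per parameter, which leaves little room to fit noise, and the gap of only 0.05 between training and held-out performance agrees. Averaging ten seeds also smooths out lucky or unlucky starting weights. A larger or longer-trained network might do somewhat better, but it would be a different model, and any relationship this one misses is already reflected in its 0.60. The settings would bias the estimate if I tried many and reported whichever scored best on these same folds. Here they are fixed in advance.

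I'll give the spread across repeats as a measure of sensitivity to the split. It is not a confidence interval, since every repeat uses the same people. The final model will be trained on all 400 patients by the same procedure, and the slightly larger training set should make little difference.

Wording for the report: "In ten repeats of ten-fold cross-validation, with variable selection inside each training fold, the model explained about 60% of the variance in the Fugl-Meyer scores of held-out patients."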